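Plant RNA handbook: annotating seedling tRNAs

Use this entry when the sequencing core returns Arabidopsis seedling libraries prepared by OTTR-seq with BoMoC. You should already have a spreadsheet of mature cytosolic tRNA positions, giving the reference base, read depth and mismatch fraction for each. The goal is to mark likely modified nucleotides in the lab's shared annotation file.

1. Test each fraction against the upper quartile for its reference base, because backgrounds differ. Retain Benjamini–Hochberg adjusted p < 0.05.
2. **Mark retained sites high-confidence only above 10% (G/C) or 5% (A/U).** Unmodified G/C can clear both the test and 5%, so one universal limit overcalls them.
3. File the other retained sites as moderate-confidence, because real but faint modifications are mixed with that noise.
4. Graph known modifications and remaining positions by base on a log axis, lifting any limit that sits within background. These archaeal values need checking in plants.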